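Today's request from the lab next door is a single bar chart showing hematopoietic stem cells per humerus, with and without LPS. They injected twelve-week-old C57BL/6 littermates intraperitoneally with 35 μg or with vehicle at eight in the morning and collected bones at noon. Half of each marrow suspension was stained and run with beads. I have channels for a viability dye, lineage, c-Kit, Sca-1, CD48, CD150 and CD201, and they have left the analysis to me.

A flow count arises when cells carry enough of each chosen protein to cross my thresholds. A bar can therefore shrink because cells disappeared or because one protein did. CD201 is such a protein here, since stem cells display much less of it four hours into an LPS response. If I used it in place of Sca-1 to avoid activated progenitors, my chart would show a depletion that never happened.

So the bars will represent viable single cells passing the Lin⁻, c-Kit⁺ Sca-1⁺ and CD48⁻ CD150⁺ gates, drawn identically for every animal. For each humerus I will divide those events by bead events, multiply by the beads added, and double the answer because half was stained.

CD201 gets a second panel showing its intensity and the positive and negative subsets, split using a fluorescence-minus-one control. I expect level totals with a shift toward negative cells.

That expectation has only modest backing, so I will inspect the Sca-1 and c-Kit histograms. Should they move along with the totals, I will repeat the count without Sca-1 to check for progenitor spillover.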